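A short hydrophobic hairpin will fasten an enzyme to a yeast fat droplet and can raise a pathway's output. Fastening further enzymes there can lower it again, probably because surface runs short. Whenever components share a limited site, supplying more of one useful part can push out another.

We ask users to remember this when troubleshooting aggregates.

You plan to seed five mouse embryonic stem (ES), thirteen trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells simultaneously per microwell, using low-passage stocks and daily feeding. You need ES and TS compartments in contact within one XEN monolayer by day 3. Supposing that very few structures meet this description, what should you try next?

Your ES cluster is the droplet, and XEN and TS are the two things being fastened to it. If XEN fills the surface, TS will appear unable to attach, and you could discard a sound line. Whereas an enzyme can be left unanchored, both of your cell types must reach ES, so the adjustment is one of numbers.

Try fewer XEN cells first. XEN's hold on ES is stronger than that of TS, and correct assembly depends on its scarcity early on. About ten cells can enclose ES alone, while about five leave a gap for TS and cover both later. Extra days are unlikely to help, since sorting mostly finishes within 24 hours.

Not every lab sees this, so compare four, five, seven and ten XEN cells at unchanged ES and TS numbers. Stain all three lineages on days 1 and 3. If excess XEN is responsible, lower doses should reduce early enclosure and restore ES–TS contact. Even then, expect only around 15% correct structures from wild-type cells.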